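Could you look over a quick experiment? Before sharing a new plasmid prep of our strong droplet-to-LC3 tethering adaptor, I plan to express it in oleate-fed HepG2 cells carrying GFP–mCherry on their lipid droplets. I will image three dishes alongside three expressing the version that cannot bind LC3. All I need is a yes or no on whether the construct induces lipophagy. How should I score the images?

The usual score is the fraction of red-only droplets, which is likely to understate how many reach lysosomes. Tethering in HepG2 cells lowers lysosomal acidity signals and drives triglyceride export, so measuring the amount delivered would call for checking LAMP1-enclosed droplets and assaying the medium.

You only need a yes or no, however, and GFP–mCherry shows strong induction clearly. Image both groups with identical settings, apply one mCherry/GFP cutoff, and report the acidified fraction per dish. If it rises clearly above the nonbinding control, share the plasmid.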